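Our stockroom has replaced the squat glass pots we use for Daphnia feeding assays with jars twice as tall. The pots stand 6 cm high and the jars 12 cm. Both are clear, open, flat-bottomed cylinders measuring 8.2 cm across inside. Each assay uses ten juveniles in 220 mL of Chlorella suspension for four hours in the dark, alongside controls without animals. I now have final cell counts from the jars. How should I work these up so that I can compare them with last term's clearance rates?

Compare the shape of the water first. At equal volume, a higher ratio of water depth to diameter slows Daphnia and lowers their clearance, so a narrower jar would have mattered. Your containers share an internal diameter and a fill volume, however. Both hold water about 4.2 cm deep, at a ratio near 0.5, and the extra glass stands above the animals.

Calculate clearance as usual, as V × ln(Cc/Cg)/(Nt), using 220 mL, ten animals, four hours, and the final control (Cc) and grazed (Cg) densities. Compare directly with last term's rates.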